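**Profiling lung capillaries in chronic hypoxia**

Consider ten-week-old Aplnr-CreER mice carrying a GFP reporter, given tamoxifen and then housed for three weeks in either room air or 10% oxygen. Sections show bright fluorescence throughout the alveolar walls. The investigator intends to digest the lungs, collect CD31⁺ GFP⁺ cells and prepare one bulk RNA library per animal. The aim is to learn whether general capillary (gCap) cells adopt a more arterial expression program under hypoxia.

Treat the CD31⁺ GFP⁺ population as a gCap-enriched starting point that needs further gating for this question. Although the driver marks chiefly capillaries, roughly one labeled cell in twenty-five lies in an artery or vein, some of them large. That tissue estimate may omit the smallest vessels, and the proportion in sorted material has not been established. If hypoxic lungs release more labeled arterial cells, arterial transcripts will rise without any change in gCap cells.

Familiar checks do not settle the matter. Labeled venules share Gpihbp1 and Npr3 with capillaries, while exclusion by CAR4, ACKR1 or P-selectin targets cells that are mostly reporter-negative already. Develop the sort in five stages.

1. Define the parent as live single cells that are negative for CD45, EpCAM and Ter119 and positive for CD31 and GFP.
2. Reject cells bearing CD157, the product of the venous gene Bst1.
3. Retain cells high in Kit (CD117) to reduce arteriolar and residual venular carryover. Both stains are candidates requiring validation, and Kit may vary gradually along a vessel.
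4. Establish thresholds with fluorescence-minus-one controls, and collect trial samples of the parent, the CD157⁻ Kit-high fraction and the rejected fractions.
5. Assay Gja5 for arteries, Slc6a2, Bst1 and Amigo2 for veins, and Aplnr and Kit for gCap cells. Narrow the gates until contaminant transcripts level off or too few cells remain.

Success means depletion of arterial and venous markers that played no part in selection. Rerunning cells through the sorter shows only that they satisfy the gates. Where possible, count residual contaminants in a single-cell pilot.

Repeat the validation in hypoxic animals, since injured gCap cells can remain fluorescent yet fall below the Kit threshold. Should separation fail, either identify gCap cells by single-cell sequencing or restrict the conclusion to gCap-enriched Aplnr-lineage endothelium.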